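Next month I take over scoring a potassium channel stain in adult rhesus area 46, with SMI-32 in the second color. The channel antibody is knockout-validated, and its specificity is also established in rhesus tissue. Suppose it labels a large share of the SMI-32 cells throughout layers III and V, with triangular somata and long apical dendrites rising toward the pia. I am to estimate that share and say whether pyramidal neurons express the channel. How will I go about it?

Seeing SMI-32 and area 46 together reminds me of ErbB4. In this area and in area 24, SMI-32 labels dendrites of some large multipolar cells carrying that receptor, so a few ambiguous overlaps do not demonstrate pyramidal expression. For that sort of result I would want confocal shape and an independent marker, such as neurogranin, to agree.

My case involves many labeled cells with plainly pyramidal bodies and apical dendrites, and an antibody that is specific in the species I am using. A few multipolar cells among them, whatever their identity, could not account for that population. The ordinary reading holds, and I have no reason to spend sections on neurogranin or GAD67.

I will start by choosing sections at regular intervals through area 46 from a random starting point. I will run the usual single stains and no-primary controls, then collect the two colors sequentially with settings held constant across animals.

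Next, I will outline layers III and V and place sampling fields with the potassium channel signal hidden, so that bright patches don't attract me. Within each counting frame, I will mark SMI-32-positive pyramidal somata whose nuclei come into focus inside the stack. Loose dendritic fragments won't count as cells.

Then I will reveal the second color and score each marked soma against a background threshold chosen beforehand. I will check in individual optical planes that the signal belongs to that cell and does not lie above or below it.

For each layer in each animal, I will divide the double-labeled pyramidal cells by all the SMI-32-positive pyramidal cells counted. Animals will be my replicates. I will state the denominator explicitly, since SMI-32 stains only a subset of pyramidal neurons.

If the staining looks as supposed, I will show representative cells, give the percentages, and report that pyramidal neurons in area 46 express the channel.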